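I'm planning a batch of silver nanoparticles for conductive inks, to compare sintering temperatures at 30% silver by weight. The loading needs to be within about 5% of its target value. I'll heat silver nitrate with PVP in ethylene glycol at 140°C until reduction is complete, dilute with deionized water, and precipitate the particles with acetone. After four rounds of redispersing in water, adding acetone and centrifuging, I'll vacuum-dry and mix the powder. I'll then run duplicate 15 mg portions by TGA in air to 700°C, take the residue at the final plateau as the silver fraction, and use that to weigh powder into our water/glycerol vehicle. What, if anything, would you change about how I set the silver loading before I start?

A tolerance of 5% on a 30% loading gives you a window of 28.5 to 31.5% silver. The question is whether anything could move the TGA residue far enough from the true silver content to exceed that.

Treating residue as metal works when everything else leaves and the metal neither oxidizes nor evaporates. Air would be troublesome for copper, but silver oxides decompose well below 700°C. Silver also melts only at about 962°C, and evaporation should be negligible during your run. The particles will sinter in the pan, which does not itself change their mass.

Could something else stay behind? PVP can leave char under nitrogen, but in air it should burn away before your final plateau. Any carbon trapped by sintering should be far too little to matter. Your recipe includes no sodium salts or other obvious source of ash, and four washes should remove most nitrate and glycol. Whatever solvent remains is counted correctly as mass that is not silver, provided you divide by the initial powder weight.

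Next comes the question of whether the portions represent the batch. You are mixing the powder and running duplicates, which addresses uneven polymer content. With 15 mg of mostly silver powder, a 5% error corresponds to roughly 0.7 mg, well beyond ordinary balance drift or buoyancy effects. PVP does absorb moisture, but washed powder would have to gain several percent of its total weight between analysis and formulation, which is unlikely with normal capped storage.

I would go ahead without changing the method. Divide the required silver mass by the mean residue fraction, then add vehicle to reach the final ink weight. For example, if the residue were 90%, ten grams of ink would need 3.33 grams of powder and 6.67 grams of vehicle. Provided the duplicates agree within about one percentage point, I am confident this will set your loading comfortably within tolerance.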